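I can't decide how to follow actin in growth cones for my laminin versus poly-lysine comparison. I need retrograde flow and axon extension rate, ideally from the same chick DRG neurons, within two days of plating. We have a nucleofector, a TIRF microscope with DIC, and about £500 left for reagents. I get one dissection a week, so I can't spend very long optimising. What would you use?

I'd nucleofect Lifeact-GFP into freshly dissociated DRG neurons, borrowing the plasmid and spending the money on the kit. Start with roughly a million cells, 2 µg of endotoxin-free DNA and the chicken neuron programme. Split each preparation between glass-bottomed dishes coated with poly-lysine alone or with 10 µg/ml laminin on top, and add NGF.

Image at 18 to 36 hours at 37°C, choosing dim cells because high expression alters actin dynamics. Take TIRF frames every two seconds for three minutes for flow kymographs, then DIC every minute for 30 minutes for extension of the same axon.

If the kymographs lack streaks, weakly expressed GFP-actin gives better speckles. If transfection fails, DIC kymographs often show flow without any label, so record fast DIC from the first dissection too.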